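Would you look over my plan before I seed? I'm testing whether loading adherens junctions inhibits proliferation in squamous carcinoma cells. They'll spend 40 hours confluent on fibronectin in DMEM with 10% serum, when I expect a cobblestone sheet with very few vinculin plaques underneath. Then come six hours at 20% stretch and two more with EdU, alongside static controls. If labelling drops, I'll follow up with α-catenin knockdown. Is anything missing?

Your decision to continue hangs on a single number that two different mechanisms can move. Press an accelerator and a brake together, and a steady speed tells you little about whether the brake works.

The junctions are your proposed brake. The accelerator is focal adhesion kinase (FAK), which stretch can activate through the matrix even when those plaques are nearly absent. The two probably offset each other, so labelling could stay level and you'd abandon a correct idea before reaching the knockdown. Not every lab sees this, so build the test for it into your first run.

Inhibit FAK before and throughout stretch, and bring the knockdown forward under the same treatment. You need four static and stretched pairs: vehicle, inhibitor alone, inhibitor with control knockdown, and inhibitor with α-catenin knockdown. Try 10 µM PF-573228 with a two-hour pretreatment. In extra chambers, image FAK phospho-Tyr925 at the basal plane to confirm that stretch increases it and the drug prevents the increase. Over at least four experiments, look for a drop in labelling that the inhibitor uncovers and the knockdown removes.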